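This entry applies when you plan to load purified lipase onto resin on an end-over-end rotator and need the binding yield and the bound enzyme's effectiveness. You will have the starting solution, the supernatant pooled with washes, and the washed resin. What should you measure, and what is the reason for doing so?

1. Assay both liquids for protein and activity. Activity alone roughly doubles yield and halves effectiveness for cation-tagged glycosyltransferases shaken fast with carboxylated cellulose at high loading. Inactivation or selective binding of active molecules might explain this, but neither is proven.
2. Compare units per milligram, because lipase on resin needs its own check and resin-free controls miss resin-dependent losses.
3. Calculate effectiveness as resin activity/(protein removed × starting units per milligram), to compare equal masses.
4. If units per milligram fall, report both yields (removed/offered), labeling activity yield apparent and effectiveness protein-based. Otherwise, use either.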